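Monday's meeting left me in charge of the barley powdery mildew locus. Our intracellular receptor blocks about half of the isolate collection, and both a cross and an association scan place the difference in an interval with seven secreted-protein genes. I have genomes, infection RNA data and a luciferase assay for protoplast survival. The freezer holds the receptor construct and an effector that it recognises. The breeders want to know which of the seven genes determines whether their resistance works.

My instinct is to pair each gene with the receptor and look for death. But the maps only tell me what varies. If every isolate makes the recognised effector, this interval could encode a suppressor, and all my pairs would look blank because nothing had started a response.

So I will first check where the effector maps and whether its presence, sequence or expression follows the infection scores. An intact, expressed copy in colonisers would point towards suppression.

Next I will clone alleles from blocked and colonising isolates, keeping any gene with an expression difference or even one amino acid change. These and the effector construct should all lack signal peptides.

I need receptor plus effector to kill reliably, and I will use barley protoplasts because another species might lack a signalling partner. If the receptor kills by itself, I will cut its dose.

The key decision is to put the effector into the very first screen. Receptor alone gives B, and receptor plus effector gives D. Each allele goes in once with just the receptor, to test recognition, and once with receptor plus effector, giving S. Matching wells without receptor will expose toxicity or reporter effects. Effector dose stays fixed, and neutral plasmid replaces whatever I omit.

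I will work out (S − D)/(B − D) separately for each preparation. I can call a suppressor if the coloniser's allele rescues, even partly, the blocked isolate's allele fails to, and neither disturbs the baseline. If only the blocked isolate's allele kills, and it needs the receptor, that is ordinary recognition. Binding and phosphorylation cannot settle it, since unrecognised variants may show both.

Because this is overexpression, I will finally check that the tested alleles predict infection across the collection, marking other variants untested. I must also tell the breeders that a suppressor here could trigger a different receptor in another cultivar.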